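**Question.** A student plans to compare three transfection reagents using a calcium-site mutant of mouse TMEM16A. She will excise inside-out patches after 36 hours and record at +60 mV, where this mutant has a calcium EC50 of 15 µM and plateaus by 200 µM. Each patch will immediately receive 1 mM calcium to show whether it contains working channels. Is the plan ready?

**Model answer.** The test relies on a component that has been altered, and a failure at that step would mislead every repeat alike. Protein export assays face this risk when several cargoes share one tether, since slow release could make them all appear to travel slowly.

For that to matter here, the mutation must put activation beyond the reach of the test solution. Severe TMEM16A mutations do so, leaving functional channels silent in 10 mM calcium or strontium. They call for millimolar cadmium, which is much weaker on wildtype but less affected by the mutations.

This mutant, however, plateaus at a fifth of the planned concentration, and changing the transfection reagent does not change its binding site. Calcium will open the working channels present. She should go ahead with 1 mM calcium and compare the currents across reagents.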